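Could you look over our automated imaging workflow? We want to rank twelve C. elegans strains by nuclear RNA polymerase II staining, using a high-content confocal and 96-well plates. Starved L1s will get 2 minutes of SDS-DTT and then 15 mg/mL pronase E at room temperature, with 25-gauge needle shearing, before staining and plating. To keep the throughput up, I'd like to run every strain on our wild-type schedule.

Test that schedule first, because the imager could rank poorly opened larvae as low in polymerase. Pronase requirements seem to span about 7 to 30 minutes across strains, though only anecdote supports this.

Run blinded duplicates of all twelve on two days, matching age and pellet volume (40 µL at most). Sample every few minutes from before minute 7. When debris and free cells start rising, record the time and add nine volumes of egg buffer.

Batch the strains on one spot-checked schedule if those times coincide. If they don't, stop the tubes individually.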